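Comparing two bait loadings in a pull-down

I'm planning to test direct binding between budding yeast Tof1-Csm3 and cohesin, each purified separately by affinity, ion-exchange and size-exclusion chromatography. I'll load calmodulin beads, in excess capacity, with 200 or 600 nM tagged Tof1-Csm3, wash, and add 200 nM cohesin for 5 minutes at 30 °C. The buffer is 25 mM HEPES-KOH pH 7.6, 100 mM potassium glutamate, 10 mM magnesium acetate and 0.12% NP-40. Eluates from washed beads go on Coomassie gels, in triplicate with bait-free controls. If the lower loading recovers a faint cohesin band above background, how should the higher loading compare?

I picture a Tof1-Csm3 molecule arriving at a bead. Its tag needs calcium-loaded calmodulin, and the listed buffer has no added calcium, so could it fall off during washing? There is no chelator either, and any EGTA from affinity elution should have gone during the two later columns. Bound peptide also tightens calmodulin's hold on residual calcium. Recovery of cohesin above background implies that bait stays on, and the Coomassie bait bands will show how much. With spare capacity, I expect about three times as much at the higher loading.

Now I follow cohesin. Five minutes at 30 °C in this mild buffer should leave it intact, and it meets bait about three times as often. Could it already be nearly all captured at the lower loading? A faint band argues against that. Taking an illustrative dissociation constant of 1 µM and treating the bait as if in solution, roughly 30 nM of the 200 nM cohesin binds at the lower loading and 70 nM at the higher. If five minutes is too short for equilibrium, capture still increases with bait. During washing, some cohesin lets go, but the fraction lost should be similar, or slightly smaller where denser bait allows rebinding.

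I expect a clearly stronger cohesin band at 600 nM, roughly two to three times the signal after subtracting the bait-free background, alongside stronger Tof1 and Csm3 bands. With these separately purified complexes, that dose dependence would support direct binding.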